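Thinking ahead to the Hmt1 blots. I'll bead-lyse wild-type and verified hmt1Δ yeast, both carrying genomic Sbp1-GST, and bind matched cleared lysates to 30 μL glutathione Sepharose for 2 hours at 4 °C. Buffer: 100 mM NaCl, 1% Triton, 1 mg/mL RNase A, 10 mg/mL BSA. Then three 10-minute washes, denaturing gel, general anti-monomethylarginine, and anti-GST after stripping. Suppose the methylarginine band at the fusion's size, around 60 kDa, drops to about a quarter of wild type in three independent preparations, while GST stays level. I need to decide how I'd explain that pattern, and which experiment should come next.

Your GST blot shows that you recovered equal amounts of fusion, but it doesn't show that all the methylarginine signal belongs to it. Deleting HMT1 changes methylation of many proteins, so a comigrating passenger would fade too, and its contribution wouldn't cancel between strains. To explain the drop, however, it would have to supply about three quarters of the wild-type signal after heavy RNase treatment, Triton and three washes. That is unlikely beside an affinity-enriched protein with its own arginine-rich RGG motif.

The remaining quarter is much easier to produce artificially. Background common to both lanes doesn't cancel in a ratio: 75 units of real signal over 25 of background gives your result even if methylation disappears completely. The antibody might bind weakly to the unmethylated RGG repeats. Your buffer also contains 10 mg/mL BSA, which runs nearby at about 66 kDa. Carrying over just 0.1 μL of it delivers 1 μg, potentially as much as the fusion or more, and enough to give a nonspecific band. That is especially plausible if the washes contain BSA, and the GST reprobe would never reveal it.

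I'd explain the pattern as showing that most Sbp1 monomethylation detected by this antibody depends on Hmt1. I wouldn't yet assign the remainder to a second methyltransferase. Next, repeat the pull-down with BSA-free, higher-salt final washes and a gel that resolves 60 from 66 kDa. Include untagged wild-type and hmt1Δ lysates, buffer-only beads, and an equal amount of unmethylated Sbp1-GST made in E. coli. A band in the untagged or buffer lanes identifies carryover, while a comparable recombinant signal identifies methylation-independent binding. Only if the residual exceeds those backgrounds and tracks the fusion would I confirm it by mass spectrometry and try double deletions with candidates such as RMT2, HSL7 or SFM1.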